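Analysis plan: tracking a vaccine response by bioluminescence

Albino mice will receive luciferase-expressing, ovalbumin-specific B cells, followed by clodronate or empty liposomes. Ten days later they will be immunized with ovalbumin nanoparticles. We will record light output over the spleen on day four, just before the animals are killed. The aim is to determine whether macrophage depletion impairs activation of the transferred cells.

Light output reflects donor cell abundance, so a dim spleen alone cannot separate weak activation from general B cell loss. In CD4-depleted, sporozoite-immunized mice, clodronate leaves a much reduced splenic B cell pool despite an eight-day gap, and only the plasmablast subset of donor cells is reduced further. This is not consistent between labs or established for our regimen, so we will begin by checking for it.

Every imaged spleen will be dissociated for bead-based counts of lymphocytes, B cells and donor subsets. Totals will be reported beside the images.

If B cell totals are comparable, photon flux will remain the endpoint. Otherwise, we will compute 100 × donor subset count ÷ total B cells per animal, together with each subset's percentage of donor cells. We will then add four unimmunized recipients per treatment to test the assumption that donor numbers follow the pool without priming.

Unchanged donor numbers in those animals will return us to absolute values. Lower numbers at similar frequencies will make the normalized subsets our primary endpoint.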